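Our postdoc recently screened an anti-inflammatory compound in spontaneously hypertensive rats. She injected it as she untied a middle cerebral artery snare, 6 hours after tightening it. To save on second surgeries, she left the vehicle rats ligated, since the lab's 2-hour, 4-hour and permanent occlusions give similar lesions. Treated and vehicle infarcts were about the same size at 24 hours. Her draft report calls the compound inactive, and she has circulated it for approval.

The report should wait, because the experiment lacks the control that could show activity. Only the treated rats experienced late reflow. Agreement among the earlier time points cannot show that reopening at 6 hours is harmless, and in this model it can enlarge the 24-hour lesion to roughly 150 percent of the permanent size. If that happened here, merely drawing level with the ligated rats would mean the compound had cut the lesion by about a third.

She cannot claim that benefit yet. The overshoot has a narrow evidence base, and other groups' findings vary, so she must measure it herself.

I recommend repeating the screen with three concurrent groups: compound with untying at 6 hours, vehicle with untying at 6 hours, and permanent ligation. The first two test the compound, while the last two test reflow. She should see each released artery refill, keep anesthesia and feeding alike, check glucose before untying, and take all brains 24 hours after ligation. Swelling should be reported separately, since edema may account for part of any difference.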